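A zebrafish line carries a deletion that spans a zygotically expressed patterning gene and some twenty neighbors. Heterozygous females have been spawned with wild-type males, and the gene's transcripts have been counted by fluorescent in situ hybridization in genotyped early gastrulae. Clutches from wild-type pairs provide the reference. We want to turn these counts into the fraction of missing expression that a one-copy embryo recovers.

Let each copy normally yield a transcripts, so controls average 2a. Losing a copy removes a, of which a fraction c is recovered, leaving a(1 + c).

Transcription also depends on the egg. A mother lacking one copy of many genes may provision it differently, multiplying expression by an unknown factor m. The ratio of one-copy to two-copy means is then

R = m(1 + c)/2.

One ratio cannot determine two unknowns, whatever the sample size. Algebraically, c = 1/2 with m = 4/3 gives R = 1, exactly as complete compensation would.

We therefore make m equal 1 by spawning deletion males with females of the control mothers' genotype. Then

c = 2R − 1.

Run the opposite cross alongside, and bootstrap embryos for intervals on both ratios and their difference. If they differ, present both and take c from the deletion fathers. Two-copy siblings from carrier mothers would cancel m only if it multiplied both classes equally.

The empirical support is slim and comes from flies, so m could lie above, below or at 1 here. The paired crosses tell you which.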